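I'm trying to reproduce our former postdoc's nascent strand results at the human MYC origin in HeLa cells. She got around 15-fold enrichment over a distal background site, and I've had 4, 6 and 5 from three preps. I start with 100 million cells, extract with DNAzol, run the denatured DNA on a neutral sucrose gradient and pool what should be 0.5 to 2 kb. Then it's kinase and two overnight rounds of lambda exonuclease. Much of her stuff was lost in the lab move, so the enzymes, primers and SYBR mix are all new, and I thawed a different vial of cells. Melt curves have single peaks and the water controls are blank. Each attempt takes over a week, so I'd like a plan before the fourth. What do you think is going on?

My best bet is incomplete digestion with the new lambda exonuclease or kinase, leaving broken DNA that raises your background.

Before another prep, run sheared, denatured genomic DNA through both enzymes at your usual DNA load. Both qPCR sites should drop at least 100-fold. If they don't, try fresh ATP, more exonuclease and another lot, and compare units and buffer with hers. Phosphorylated DNA surviving alongside implicates the exonuclease.

Meanwhile, run genomic standard curves for both primer pairs, check their positions against hers, and normalise to your own cells' DNA. Single melt peaks don't establish equal efficiency. An origin amplicon even 200 bp further from the peak may read lower, so if yours has moved, try her exact primer sequences on your existing preps.

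If both tests pass, check gradient fractions on an alkaline gel, since Okazaki fragments dilute enrichment. Then repeat with mycoplasma-free cells at 50 to 70% confluence, adding lamin B2 as a second origin.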